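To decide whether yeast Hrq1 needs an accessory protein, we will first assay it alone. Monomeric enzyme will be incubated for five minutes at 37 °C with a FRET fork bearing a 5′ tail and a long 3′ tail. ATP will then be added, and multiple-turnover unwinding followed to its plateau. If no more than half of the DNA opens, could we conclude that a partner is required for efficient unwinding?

An unsuitable substrate would be the common objection, but this fork has both tails and ample loading room. The weaker link is inferring inability from a single starting procedure. An enzyme that performs modestly after one preincubation may do much better after another, with nothing added.

This draft exposes Hrq1 to DNA first, so you could go hunting for a partner to supply activity that it already has. Exposing it to ATP first can raise a plateau of about 30% to about 70%, even for monomer, by a mechanism not yet known. Compare the orders before drawing your conclusion.

1. Keep the drafted reaction, and add one in which Hrq1 spends five minutes at 37 °C with ATP and magnesium before receiving fork.
2. Bring both to 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.
3. Compare total amplitudes and rates. Any gain should vanish with an ATPase-dead mutant.
4. Consider reannealing, inactivation, ATP depletion or a missing partner if unwinding stays low in both orders.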